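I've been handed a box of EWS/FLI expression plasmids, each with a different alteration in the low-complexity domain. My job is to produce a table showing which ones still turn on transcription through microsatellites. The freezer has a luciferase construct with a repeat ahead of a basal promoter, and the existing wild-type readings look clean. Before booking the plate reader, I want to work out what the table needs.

What would a dark well tell me? Only that this mutant cannot work from the repeat alone. It might still equal wild type on the native promoter and switch on a share of its real targets. Clean wild-type readings cannot exclude that. Neighboring factors might support a weakened domain, though that explanation is unproven.

So I need two reporters from the first plate onward. I'll insert about 1.6 kb of native NR0B1 promoter, spanning the microsatellite and transcription start site, into a promoterless firefly vector. The isolated construct must carry the same repeat allele. I'll also remove the repeat from each, since I can only attribute induction to the microsatellite if its removal lowers the signal.

Could I save work by passing only the positives to the native promoter? No, because the mutants I might misjudge are among the negatives. Everything goes on both, beside wild type, empty vector and an EWS-domain deletion, with a blot to confirm comparable protein.

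For the arithmetic, F is a sample's firefly/Renilla divided by the empty-expression-vector ratio on that reporter. I'll enter (F_mutant − 1)/(F_wild-type − 1) in two columns and never average them. The spread of deletion replicates defines inactivity in each. Working in both columns earns "active", working in one earns "context-dependent", and failing in both earns "inactive in these assays".

I shouldn't trust a bright native reporter as proof of full function either. I'll knock down endogenous EWS/FLI, rescue with examples from all three groups, and sequence the RNA. I want the fraction of targets restored and the size and direction of their changes, measured against wild-type rescue, which won't be complete. Transformation requires a separate test.

I can't predict how many mutants will split between the columns, since the precedent is one mutant, one promoter and one sarcoma line. Running both will tell me for this panel.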